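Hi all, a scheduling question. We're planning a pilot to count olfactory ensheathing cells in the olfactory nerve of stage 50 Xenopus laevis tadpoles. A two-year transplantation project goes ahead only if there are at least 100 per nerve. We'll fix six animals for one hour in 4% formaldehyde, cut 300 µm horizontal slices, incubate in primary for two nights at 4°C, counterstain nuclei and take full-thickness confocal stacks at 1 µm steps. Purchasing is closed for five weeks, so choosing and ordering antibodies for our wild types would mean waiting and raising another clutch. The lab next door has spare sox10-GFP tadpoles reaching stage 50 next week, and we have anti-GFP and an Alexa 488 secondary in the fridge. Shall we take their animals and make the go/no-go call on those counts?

Ensheathing cells express Sox10 in birds and mammals, so the offer is attractive. But my antibody will be looking for GFP, and it will find that only if this particular transgene is, or recently was, active in those cells. A cell that switched it on as migrating neural crest has had roughly two weeks of division and protein turnover by stage 50. If the construct lacks the elements that maintain expression in olfactory glia, that cell could be present and dark, and anti-GFP cannot amplify what is gone. I have no evidence that this happens, but nothing here validates the line for these cells, and a false low count would cancel two years of work.

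Would the antibodies reach them? Two nights in lightly fixed slices should be reasonable with normal permeabilisation. Steps of 1 µm will sample each nucleus several times, and Alexa 488 overlapping with GFP is harmless because both report the same thing. Labelled axons could mislead me, but counting nucleated cells wrapped around the bundles largely removes that worry.

The counterstain gives me something independent of the transgene. Olfactory receptor neurons keep their cell bodies in the epithelium, so nuclei along the nerve should include all its ensheathing cells, plus some connective tissue, vascular or migrating cells. Their total is therefore a ceiling, and I can count it in the same stacks, following each nerve through all its slices.

I'd take the animals, but I wouldn't let a low GFP count alone stop the project. If nerves consistently contain at least 100 GFP-positive cells with ensheathing shape and position, I'd go ahead. If they contain fewer than 100 nuclei altogether, I'd stop. Anything between means waiting for antibodies and another clutch. I'm confident in that rule, though unsure whether this reporter will settle the matter next week.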